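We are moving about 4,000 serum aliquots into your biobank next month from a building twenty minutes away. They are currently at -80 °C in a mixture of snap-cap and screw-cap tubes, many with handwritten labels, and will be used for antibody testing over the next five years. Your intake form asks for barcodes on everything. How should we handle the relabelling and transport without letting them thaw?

Keep the serum in its existing tubes and add barcodes over dry ice. I would move the boxes first and relabel afterwards, provided that is agreed as part of intake.

1. Build a spreadsheet of sample IDs, boxes and positions, and photograph the labels. Flag anything illegible rather than guessing.
2. Confirm the barcode format, rack dimensions and freezer space with us before printing.
3. Buy labels specifically made for applying to frozen tubes, since ordinary cryolabels often need a room temperature surface. Test them overnight on frozen dummies.
4. Secure the box lids, bag the boxes with absorbent, and surround them with dry ice in vented, insulated shippers, allowing roughly 10 kg each and including a temperature logger. Have your safety office confirm the transport classification, and carry them in a ventilated space separate from the driver.
5. Relabel one box at a time on dry ice in a ventilated room. Wipe off frost, leave the handwriting visible, and keep each tube out for under 30 seconds. Allow about a week for two people, one labelling and one scanning and checking.
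6. Reconcile each box against the spreadsheet before shelving it.

Snap caps can loosen or pop, so check them as you go and transfer those samples to gasketed screw-cap tubes at their first planned thaw. If a few thaw accidentally, record it and keep them, as antibodies generally tolerate several freeze-thaw cycles.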